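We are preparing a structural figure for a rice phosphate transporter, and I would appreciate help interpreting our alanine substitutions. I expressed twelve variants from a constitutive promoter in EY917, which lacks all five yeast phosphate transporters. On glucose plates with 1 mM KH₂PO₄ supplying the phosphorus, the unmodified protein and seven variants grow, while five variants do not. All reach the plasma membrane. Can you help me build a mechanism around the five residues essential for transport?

First find out whether those five variants are inactive or merely slow. Your plates demand enough uptake to supply the whole cell, so either defect could leave a blank spot. Adding 1 mM glycerol-3-phosphate (G3P) provides basal nutrition, against which residual transport may become visible.

Pour two matched series at 0, 0.1, 1 and 10 mM KH₂PO₄, equalizing potassium with KCl. Give one series filter-sterilized G3P once the medium has cooled. The base is phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Leave out galactose, which would switch on any galactose-inducible PHO84 rescue plasmid.

Grow the transformants selectively with 1 mM G3P until the OD₆₀₀ is 1, then wash and starve them of phosphorus for four hours. Resuspend at 0.5 and spot 5 µL of each tenfold dilution. Put EY917 with your unmodified transporter on every plate, along with empty-vector EY917 and empty-vector wild type. Keep the plates at 28°C, reading the G3P series around day three and the other through day six.

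Expect empty-vector EY917 to grow on G3P. Look for variants that beat it on the same plate, at concentrations where your controls separate best. A phosphate-dependent lead suggests residual activity, whereas an equal lead at zero phosphate does not establish transport.

Next, follow at least three biological replicates for about 28 hours in liquid with 1 mM G3P and 1 mM phosphate. Measure total phosphorus per dry mass in washed cells collected at an OD₆₀₀ of 1. An active variant should surpass the vector on both measures.

In your figure, mark residues whose variants retain activity as contributing to transport. Label variants that fail both series as having no detected activity. These readouts are indirect, and the supplement has a short track record, so measure radiolabeled phosphate uptake before resting a mechanism on any residue being essential.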